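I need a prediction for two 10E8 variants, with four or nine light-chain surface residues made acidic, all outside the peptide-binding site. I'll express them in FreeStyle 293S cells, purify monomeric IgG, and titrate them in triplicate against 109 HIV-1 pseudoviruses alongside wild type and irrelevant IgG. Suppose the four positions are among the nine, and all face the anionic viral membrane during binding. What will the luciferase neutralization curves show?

Let's start with what the substitutions touch. 10E8 binds its gp41 epitope right against the viral membrane, so added negative charge on that face should make docking less favourable. Could the salt in the medium hide this? It screens charges over roughly a nanometre, but these residues approach within about that distance, so repulsion should be softened without disappearing.

Could we instead be damaging the fold or binding loop? That would need to cause a substantial loss of peptide affinity to explain a large potency shift. Surface substitutions outside a site dominated by the heavy chain are unlikely to do so, and purifying monomer removes grossly aggregated material. A peptide-binding measurement would confirm this, especially for the nine-residue variant. The 293S glycans are shared across the antibodies and should have little effect on this entry assay.

We should therefore see inhibition curves shifted to higher concentrations, with wild type most potent, the four-residue variant weaker and the nine-residue variant weakest. The size of the shift will vary by virus and needn't scale with charge. Sensitive strains should still be neutralized, while more resistant ones may no longer reach 50% inhibition, reducing apparent breadth. Irrelevant IgG should leave luciferase near the virus-only level.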